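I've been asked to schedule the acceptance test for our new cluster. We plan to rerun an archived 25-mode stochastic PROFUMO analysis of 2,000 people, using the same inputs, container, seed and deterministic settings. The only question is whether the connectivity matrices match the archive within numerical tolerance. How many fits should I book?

That fixed count catches my eye, because signals denied their own place in a model tend to corrupt what it does estimate. With 25 modes, distinct subnetworks probably get blended and produce false edges. For a biological question, I'd add fits at 100 and 150, confirm that the extra modes survived, and expect sparser connectivity with much closer agreement between people.

To mislead me here, though, the blending would have to differ between the two runs. Identical calculations reproduce false edges as exactly as true ones, so it can't change the verdict on the cluster. I'll book one 25-mode fit and compare each person's matrix with its archived copy.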